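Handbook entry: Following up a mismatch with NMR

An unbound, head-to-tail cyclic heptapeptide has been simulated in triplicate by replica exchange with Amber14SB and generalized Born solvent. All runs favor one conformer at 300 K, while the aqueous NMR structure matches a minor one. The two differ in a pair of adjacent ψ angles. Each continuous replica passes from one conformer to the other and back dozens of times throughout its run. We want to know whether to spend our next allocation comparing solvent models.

Go ahead with the comparison. Agreement among repeats is misleading when a ring cannot make the coupled ψ flips needed to leave a basin, so that every run is stuck in the same place. That shows up as absent or one-way transitions. Here the relevant transition occurs repeatedly in both directions, so the mismatch can be read as an equilibrium preference of the model. A hotter ladder or a second sampler is unnecessary.

1. Drop the first 10% of each run and collect the 300 K frames. Early frames reflect the starting coordinates, and hotter frames describe different ensembles.

2. Count the frames in each conformer and calculate ΔG = −RT ln(p_NMR/p_major), where each p is a population and RT is 0.596 kcal/mol. This tells you how far a change of model must shift the balance. Use the spread among the three runs to estimate the uncertainty.

3. Record the existing crossing counts beside those populations. They are the reason a reader can trust the ratio.

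4. Confirm that the simulated protonation states and temperature suit the NMR sample. Otherwise, you could blame the model for a difference in conditions.

5. Repeat the simulation with another solvent model, leaving Amber14SB and the conformer definitions unchanged, so that any shift has one cause. Start with a second implicit model if time is short, because explicit water is far more expensive and is not guaranteed to do better.

6. Analyze the new runs in the same way, including the crossing counts, and compare both ensembles with the NMR restraints. A shift toward the measured conformer that exceeds the uncertainty supports a contribution from the solvent treatment.

7. If the mismatch remains, examine the torsion parameters next. Good sampling points to the energy model as a whole, but does not identify which term is responsible.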